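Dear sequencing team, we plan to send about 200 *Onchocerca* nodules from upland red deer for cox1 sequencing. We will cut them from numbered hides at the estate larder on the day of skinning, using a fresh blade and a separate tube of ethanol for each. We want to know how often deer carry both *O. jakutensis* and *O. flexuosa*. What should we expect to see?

Dear colleagues, carry-over could create false mixed infections, but your fresh blades and separate tubes guard against it.

We would look further upstream, where the animal is divided and just one portion is sampled. Anything that collects in the other portion will seem to be missing. Microbiologists who analyse only cell pellets can write off a working pathway because its fluorinated product is mostly in the medium they poured away.

Here the unsampled portion is the carcass. Expect mostly or entirely *O. jakutensis*, with few mixed infections even if they are common.

The reason is that *O. jakutensis* nodules stick to the hide, while those of *O. flexuosa* generally stay in the fascia over the back muscles. Please search each matching carcass before trimming, from shoulder blades to sacrum and over the thighs. Label tubes by animal, surface and body region, and estimate mixed infections only from deer examined on both surfaces.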